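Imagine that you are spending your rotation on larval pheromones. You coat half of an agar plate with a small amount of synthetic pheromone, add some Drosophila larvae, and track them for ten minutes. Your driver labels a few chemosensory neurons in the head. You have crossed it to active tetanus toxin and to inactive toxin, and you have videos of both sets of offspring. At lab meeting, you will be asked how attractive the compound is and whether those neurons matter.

Now, which of your larvae are normal? Possibly neither set. Even inactive toxin can blunt attraction, putting animals somewhere between unaffected and silenced. We suspect indirect toxicity, but that is unproven, and the effect doesn't appear with every stimulus.

So you need larvae that make no toxin at all. Give them UAS-TNT and the driver's empty landing site, and pick your dose from their dose-response curve. Run all three groups together in matched backgrounds, with driver-only larvae as a check on GAL4.

For each plate, take pheromone time minus control time and divide by total time. Then put Tukey intervals on three differences. Baseline minus active is everything you lost. Baseline minus inactive is what you lost without cutting synaptobrevin. Inactive minus active is what you can credit to synaptic block, provided expression is comparable.

When someone asks how attractive the compound is, quote the baseline. And if you haven't run it yet? Say that normal attraction may be higher than your inactive-toxin score. Don't tell the room that the pheromone is weak.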